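Between the third and seventh days of culture, T cells carrying an HIV reporter can lose many of their integrated copies, probably because cells expressing viral genes are outgrown. A late count can then conceal a drug's effect on integration. In general, a dividing population can change composition until a real contrast disappears.

**Exercise**

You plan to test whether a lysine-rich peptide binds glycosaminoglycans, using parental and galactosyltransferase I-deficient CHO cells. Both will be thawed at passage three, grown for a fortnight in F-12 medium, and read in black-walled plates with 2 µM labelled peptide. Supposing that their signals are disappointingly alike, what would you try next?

**Solution**

The fortnight corresponds to the wait before the late harvest, and the well average to the DNA count. Neither reading shows which cells remain. If producers have displaced deficient cells, a true glycosaminoglycan binder will look indifferent to them.

Heparan sulfate-positive cells can indeed take over a low-passage mutant stock this quickly, for unknown reasons. Measuring earlier helps with the T cells but is insufficient here, because the vial itself may be mixed.

Before changing the peptide dose, stain both lines with 10E4 at the passage assayed and look for positive mutant cells by flow cytometry. If you find them, subclone at 0.5–1 cell per well, confirm single colonies and stain about twenty. Repeat the binding on ice with a negative clone and a positive sibling, restaining both alongside.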